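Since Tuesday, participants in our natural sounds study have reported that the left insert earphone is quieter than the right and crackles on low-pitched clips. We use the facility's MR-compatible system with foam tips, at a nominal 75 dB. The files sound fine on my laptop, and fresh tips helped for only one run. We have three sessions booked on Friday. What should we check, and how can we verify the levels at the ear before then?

My best bet is a damaged or partly blocked left earpiece. Fresh tips helping briefly suggests wax or debris in the nozzle, or a loose joint that gets reseated when you change them. Crackling on bass also fits a failing transducer, which needs replacing. Next I'd suspect a bad cable, connector or amplifier channel, and then a changed balance or equalization setting. Tell the facility today and ask for a spare pair, so that it's there by Friday.

To locate the fault, play 125, 250 and 1000 Hz tones to each side from the stimulus computer at your usual volume. Swap left and right where the earphones plug in. If the same earpiece stays bad, inspect its nozzle and any tubing for wax, splits or kinks, clean it as the manual directs, and replace it if that fails. If the fault changes ears, repeat the swap at each connection back toward the computer until you find the part responsible. Flex the cables gently during playback to reveal intermittent contacts, and check that any left and right equalization filters are the correct ones.

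To verify levels, borrow a calibrated sound level meter with a 2 cc coupler or ear simulator, which an audiology department should have. Keep it outside the magnet room, and use the same signal chain as far as possible. Seal each earpiece into the coupler with a fresh tip, then measure the tones and a noise matched to your clips' RMS, using the same weighting as the original calibration. Aim for 75 dB on the noise, with the sides within about 2 dB, and listen to your most bass-heavy clip. Don't boost the left channel to compensate, since that will worsen the distortion.

Replacement earphones need their own calibration and filters. On Friday, confirm that a mono sound seems centered once each participant is in the bore. If the crackle remains, postpone, and flag all runs since Tuesday for possible exclusion.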